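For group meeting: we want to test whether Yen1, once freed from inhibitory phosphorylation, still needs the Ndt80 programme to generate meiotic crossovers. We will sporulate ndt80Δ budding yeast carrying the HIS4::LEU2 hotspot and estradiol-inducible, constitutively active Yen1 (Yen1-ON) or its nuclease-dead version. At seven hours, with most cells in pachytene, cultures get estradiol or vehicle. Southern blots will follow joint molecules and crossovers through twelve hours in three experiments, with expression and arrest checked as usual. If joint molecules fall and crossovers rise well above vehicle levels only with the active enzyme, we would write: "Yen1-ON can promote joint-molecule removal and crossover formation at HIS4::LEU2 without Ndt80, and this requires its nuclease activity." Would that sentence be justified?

The claim rests on attributing a change in DNA species to Yen1 catalysis, so the first concern is what else induction does. Estradiol activates an engineered transcription factor, its solvent could affect sporulating cells, and abundant Yen1 could displace other proteins from junctions simply by binding. The vehicle cultures cover the solvent, while the nuclease-dead strain receives the same hormone and protein burden, with expression checked. The dead enzyme might itself shield junctions and depress background crossing over, exaggerating the difference between strains. However, the active enzyme must also exceed its own vehicle control, so shielding cannot produce the required result.

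A more serious possibility is that induction restores the programme meant to be absent. Estradiol cannot induce a deleted NDT80 gene, and escape from pachytene by another route should appear in the arrest checks. The deletion also causes joint molecules to accumulate and permits some residual crossing over, but vehicle cultures measure both over the same period. Cells that have not reached pachytene at seven hours lack Ndt80 too, so they do not undermine the claim.

Yen1-ON could also cut structures other than mature double Holliday junctions, and indiscriminate damage could remove joint molecules from a blot. Degradation alone, though, would not generate a substantial rise in the discrete recombinant fragments diagnostic of crossovers at HIS4::LEU2. Cleavage of earlier intermediates, or help from other nucleases, would still count as promoting crossover formation.

That leaves the reach of the wording. An induced, phosphorylation-resistant enzyme may do things that native Yen1 does not, but the sentence names Yen1-ON, says "can promote" and confines itself to one hotspot. It makes no claim about normal crossover bias, interference or physiological contribution.

If the stated pattern holds across the three experiments, the sentence is justified, and the work should go ahead as planned.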